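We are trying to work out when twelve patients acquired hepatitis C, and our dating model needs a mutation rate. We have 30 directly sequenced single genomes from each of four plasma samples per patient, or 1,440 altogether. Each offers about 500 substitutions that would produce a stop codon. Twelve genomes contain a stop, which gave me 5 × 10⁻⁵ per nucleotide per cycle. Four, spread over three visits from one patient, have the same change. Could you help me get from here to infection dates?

The same stop appearing at three visits in one patient is probably a single mutation that has been propagated. Defective genomes can persist, apparently helped by intact ones in the same cell. Counting it four times makes your clock too fast and your infections too recent, so settle the rate first.

1. Look for excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. Editing can generate identical stops independently. If you find it, analyse those target sites separately and merge their repeats only with evidence of common ancestry.

2. Compare the remaining sites with each founder consensus, noting patient, lineage, visit, position and substitution for every single-change stop.

3. Combine all visits for each patient and count matching stops once. This is the essential step, since removing duplicates visit by visit would still count your repeat three times. Matches in different patients or clearly different founder lineages remain separate. If your four merge and the other eight stand, N is nine.

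4. Keep every genome in the denominator, identical or not. With no sites excluded, T = 1,440 × 500 = 720,000.

5. Calculate μ = 3N/T, assuming equally likely substitutions. Nine events give 3.75 × 10⁻⁵, with an exact 95% Poisson interval of about 1.7 × 10⁻⁵ to 7.1 × 10⁻⁵.

6. Check the chance of coincidence. Your 120 genomes per patient should yield 500 × (120 × 119/2) × (μ/3)² matching pairs, or about 0.0006, so merging is safe.

7. Run the dating model with this rate and both limits. Under a simple clock, elapsed time varies inversely with the rate, so 45 days would become 60. The roughly twofold sampling uncertainty is larger than that shift, so give date ranges.

8. Report the repeat, any linked mutations supporting its common origin, and the dates from your original count as a sensitivity analysis.

The revised rate may still be high, because lone stops can be inherited or introduced during laboratory reverse transcription. Compare it with another estimator if possible, and check the dates against any known exposures or last negative tests.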